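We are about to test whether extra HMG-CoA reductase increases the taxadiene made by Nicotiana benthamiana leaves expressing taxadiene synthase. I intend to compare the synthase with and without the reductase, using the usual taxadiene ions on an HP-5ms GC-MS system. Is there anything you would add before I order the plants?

Add plants that receive the reductase but no synthase. The reductase, especially when truncated, boosts a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Your planned comparison could therefore show a convincing gain where none exists.

Record full scans and inspect the peak's leading edge for 218, 203, 175 and 147, which identify the intruder, using the reductase-only extract for comparison. If it appears, separate the two chromatographically. Claim an increase only for a resolved peak that has taxadiene's spectrum and disappears without the synthase.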